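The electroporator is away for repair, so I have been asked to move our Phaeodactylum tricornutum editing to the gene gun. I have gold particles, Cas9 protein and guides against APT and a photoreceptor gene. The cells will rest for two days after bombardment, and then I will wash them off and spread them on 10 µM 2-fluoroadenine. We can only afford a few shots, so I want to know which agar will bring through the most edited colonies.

Most people would try the usual agar plus the drug alone, but that loses many real knockouts. I will add 5 µg/ml adenine alongside the 10 µM 2-fluoroadenine. It looks pointless, because APT knockouts lack the enzyme that salvages adenine, and this dose harms wild-type cells. Even so, substantially more edited cells form colonies, and unedited cells still die. Direct evidence is limited, so I will measure the benefit after bombardment by dividing one shot between supplemented and unsupplemented drug plates. Cells shot without guides should grow on neither.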